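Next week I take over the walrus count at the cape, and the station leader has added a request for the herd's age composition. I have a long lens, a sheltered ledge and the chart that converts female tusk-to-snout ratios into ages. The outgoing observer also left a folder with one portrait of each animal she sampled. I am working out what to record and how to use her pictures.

A photographed tusk shows its true length times the cosine of its tilt out of the image plane. At 25 degrees I lose nearly a tenth, enough to drop an age class, and one portrait may give me no warning. So I'll film about 40 seconds either side of each selection, compare views even when the first pleases me, and measure the least tilted. Her portraits allow no such comparison. I'll summarize those as 0–2, 3–5 and 6+ years, with a statement that they likely run young.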